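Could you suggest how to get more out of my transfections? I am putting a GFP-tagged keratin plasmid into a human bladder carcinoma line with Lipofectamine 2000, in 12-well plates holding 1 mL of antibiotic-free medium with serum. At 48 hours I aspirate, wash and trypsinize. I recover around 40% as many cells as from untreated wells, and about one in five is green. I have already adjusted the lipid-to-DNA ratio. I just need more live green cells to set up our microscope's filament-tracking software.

Your missing cells may be going into the aspirator after dying by apoptosis. Adjusting the ratio changes their exposure to the complexes, but leaves the caspases free to act. I would inhibit those directly, which can lift both your recovery and your green percentage.

Add 2 µL of 50 mM Q-VD-OPh in DMSO to each 1 mL well, making 100 µM. After 20 minutes, transfect as usual without taking that medium off. Keep the compound there for the full 48 hours, and supplement any replacement medium.

Your line may respond differently from the few examined so far, so run this in triplicate beside transfections given 2 µL of DMSO, and keep some wells untransfected. At harvest, spin down the medium and wash together with the trypsinized cells, add a viability dye and count live green cells per well. If it helps, see whether 10 or 30 µM does equally well.

This should suit software setup. However, caspases cleave some keratins, so omit the inhibitor if you later study filament breakdown during cell death.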